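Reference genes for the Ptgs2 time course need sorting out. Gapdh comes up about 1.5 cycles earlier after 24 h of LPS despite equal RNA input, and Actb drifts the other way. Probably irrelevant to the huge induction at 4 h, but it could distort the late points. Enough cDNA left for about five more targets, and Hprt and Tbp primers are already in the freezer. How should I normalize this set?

Normalize to the geometric mean of two or three validated genes, dropping Gapdh and Actb. LPS induces glycolysis, and that Gapdh shift could understate late Ptgs2 almost threefold.

1. Run Hprt and Tbp across all samples, with efficiencies checked on pooled cDNA.
2. If each stays within about 0.5 cycles with no time trend, subtract their mean Cq from the Ptgs2 Cq at every time point.
3. If either drifts, try Ppia and Rplp0 and choose the best pair with NormFinder, keeping one target's worth of cDNA for repeats. Avoid B2m, which can respond to inflammation.

If nothing is stable, normalize to RNA input and say so. Keep each gene's whole time course on one plate where possible.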